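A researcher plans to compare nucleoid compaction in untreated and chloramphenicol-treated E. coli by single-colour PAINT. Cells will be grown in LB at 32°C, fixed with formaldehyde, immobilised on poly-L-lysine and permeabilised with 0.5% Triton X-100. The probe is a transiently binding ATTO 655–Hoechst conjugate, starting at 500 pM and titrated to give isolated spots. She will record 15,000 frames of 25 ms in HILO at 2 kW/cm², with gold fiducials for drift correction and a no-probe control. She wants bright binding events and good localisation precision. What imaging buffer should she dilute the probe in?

The buffer has to support reversible Hoechst binding while keeping ATTO 655 emitting during each visit to the DNA. Blinking comes from probe exchange, so no switching chemistry is required. The question is whether any additive would increase the photons collected per event.

Start with the photon budget. At 2 kW/cm², red light delivers about 6 × 10²¹ photons per square centimetre per second. With an absorption cross-section near 5 × 10⁻¹⁶ cm², the dye is excited around 75,000 times per frame. A quantum yield of 0.3 and detection efficiency of 5 to 10% give one to two thousand photons. Nearby guanines may quench some emission, but even a few hundred photons allow precision of roughly 10 to 20 nm, ample for nucleoids hundreds of nanometres across.

Next consider oxygen scavenging and thiols, which are customary with cyanines. ATTO 655 is an easily reduced oxazine. Thiols or ascorbate drive it into long-lived dark forms, and oxygen helps return it to the fluorescent state. That cocktail would therefore tend to shorten bright events and leave dark probe occupying sites. The dye is already photostable in aerated solution.

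Could bleaching nevertheless exhaust the supply? The recording lasts 375 seconds, and 200 µL at 500 pM contains about 6 × 10¹⁰ molecules, almost all outside the illuminated region. Diffusion replenishes a field tens of micrometres wide within seconds, so protection would gain little.

Finally, salt affects binding and nonspecific sticking. Physiological ionic strength permits minor-groove binding while screening attraction to the poly-L-lysine, and the planned titration absorbs modest changes in affinity. The nucleoids are already fixed, and both groups will see the same solution, so this should not bias the comparison.

She should dilute the probe in ordinary air-saturated PBS at pH 7.4, with no oxygen scavenger, thiol or other reducing agent. This is very likely to give the bright events she wants, and her existing controls are sufficient.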